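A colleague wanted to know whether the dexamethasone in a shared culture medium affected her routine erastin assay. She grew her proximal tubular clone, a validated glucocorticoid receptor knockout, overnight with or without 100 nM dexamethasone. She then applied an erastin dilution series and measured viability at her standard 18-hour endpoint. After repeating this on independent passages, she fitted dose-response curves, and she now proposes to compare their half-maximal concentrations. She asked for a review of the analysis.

A single endpoint can mislead when a steroid sets opposing processes in motion. In responsive tubular cells, dexamethasone can hasten early erastin death by lowering glutathione and then protect later, apparently by inducing ferritin and restricting labile iron. The answer then depends on the hour, and one needs survival ratios over time together with iron measurements.

That late protection requires the glucocorticoid receptor, which her clone lacks. There is consequently no reason to expect this reversal or to add a time course and iron panel on its account. Her usual endpoint suits her question.

She should normalize each series to its own erastin-free wells, fit each passage separately, and confirm that the concentrations cover both plateaus. She can then compare the paired log half-maximal concentrations and report the fold change with a confidence interval. If the whole interval lies within the variation she has decided is acceptable for the assay, either medium will do. The analysis can go ahead as proposed, with the conclusion stated for this clone at 18 hours.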